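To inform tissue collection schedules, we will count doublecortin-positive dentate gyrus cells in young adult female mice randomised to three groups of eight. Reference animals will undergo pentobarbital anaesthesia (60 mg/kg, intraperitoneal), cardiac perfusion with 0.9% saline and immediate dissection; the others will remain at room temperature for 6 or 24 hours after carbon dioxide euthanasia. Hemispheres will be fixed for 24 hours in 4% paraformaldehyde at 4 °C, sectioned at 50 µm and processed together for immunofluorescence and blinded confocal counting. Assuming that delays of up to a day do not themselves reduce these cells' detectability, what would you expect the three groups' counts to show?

The three groups should give similar counts of doublecortin-positive cells, with ordinary variation between animals and no systematic decline at 6 or 24 hours.

Doublecortin marks immature neurons that express it for roughly two to three weeks, so the population being counted is established well before death. Randomisation should balance that population across groups, and the delay is assumed not to affect its detection.

The reference animals do differ in how they die, which raises the question of whether carbon dioxide or the lack of perfusion could masquerade as a delay effect. To do so, a few minutes of hypercapnia and acidosis would have to make an abundant microtubule-associated protein undetectable in whole cells. That is implausible if hours of postmortem anoxia and acidosis leave those cells countable. Saline perfusion removes blood but does not fix tissue, so all groups receive the same immersion fixation. Residual red cells may autofluoresce, but confocal imaging readily distinguishes them from labelled neurons.

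With joint processing and blinded counting, the comparison is a reasonable basis for setting collection schedules.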